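Why should one piece of tissue stick to glass when its twin drifts away? With slices cut from mature, laboratory-grown brain organoids, the difference can be a few days spent floating beforehand. Fresh slices attach and sprout, while stored ones may not, possibly because their surfaces heal. Preparation leaves a mark that a standard test does not remove.

**A case to work through**

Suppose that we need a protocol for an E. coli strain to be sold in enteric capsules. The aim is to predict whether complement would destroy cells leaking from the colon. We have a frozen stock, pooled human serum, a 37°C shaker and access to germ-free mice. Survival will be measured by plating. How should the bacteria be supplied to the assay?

The open choice fixes what the cells experience just before measurement. It matches the slices' time afloat, with survival in place of attachment, so a poor choice could misrepresent the strain. Here, however, freshness is insufficient, because the medium matters. A probiotic that dies in serum after LB can multiply there after minimal medium, by an unknown mechanism. LB alone can thus give false reassurance.

Prepare growth-phase-matched cultures in LB and in M9 with 0.4% glucose, the latter resembling gut cells in the few strains examined. Also colonize mice for five days, suspend fresh feces, spin out debris slowly, and wash the bacteria without culturing them. Mix each preparation with nine parts serum, count at zero, one and three hours, and base the verdict on the highest survival.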